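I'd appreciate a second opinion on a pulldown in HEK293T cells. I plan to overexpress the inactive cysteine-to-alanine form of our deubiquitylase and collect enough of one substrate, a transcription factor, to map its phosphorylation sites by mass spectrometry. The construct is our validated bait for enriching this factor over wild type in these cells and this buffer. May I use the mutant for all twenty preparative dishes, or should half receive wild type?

You can give all twenty dishes the mutant. Relying on an inactive bait is risky when you are looking for new substrates and don't know which partners it retains. Overexpressed UCHL3 C95A, for example, fails to recover Ku80 from U2OS cells, although the wild-type enzyme binds it and deubiquitylates it in vitro. Your bait is already validated for the one protein you want, in the cells and buffer you will use, so that concern doesn't apply. Moving half the dishes to wild type would only lower your yield.

Scale up your existing protocol, keeping the proportions of cells, lysis buffer and beads the same. Work cold and include phosphatase inhibitors to preserve the sites. Process a small tag-only sample as your usual background control, and save a little input, unbound material and eluate to follow recovery by immunoblot.

Then separate the eluate on a gel, excise the region containing the factor and its modified forms, and submit it for digestion and site mapping. Go ahead with the mutant as your preparative bait.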